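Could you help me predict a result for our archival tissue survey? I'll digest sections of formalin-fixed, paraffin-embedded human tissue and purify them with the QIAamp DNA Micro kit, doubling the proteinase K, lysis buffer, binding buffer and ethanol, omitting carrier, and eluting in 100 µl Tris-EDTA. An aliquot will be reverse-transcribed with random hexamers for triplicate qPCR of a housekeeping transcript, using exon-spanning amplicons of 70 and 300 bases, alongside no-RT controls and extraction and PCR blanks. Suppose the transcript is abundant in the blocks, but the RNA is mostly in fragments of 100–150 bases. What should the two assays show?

Let's start with what this kit was built for, which is genomic DNA, long enough to bind silica readily. We are giving it short RNA, so will that survive and stick? Detergent and proteinase K suppress RNases, we add no RNase, and silica in chaotrope and ethanol binds RNA too. Doubling the reagents together preserves the binding conditions. Fragments of 100–150 bases may be recovered less efficiently, especially without carrier, but even a tenfold loss costs only about 3.3 cycles. An abundant transcript can afford that.

Next we draw a fragment under each amplicon. Random hexamers need no poly(A) tail, but we still need one continuous template covering both primer sites. Roughly a third to a half of the fragments' positions allow that for 70 bases, although formalin adducts will reduce the usable share. None of these fragments can span 300.

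Genomic DNA comes through too, but exon-spanning designs should exclude it, and our no-RT controls would expose a processed pseudogene.

So we expect the 70-base assay to be clearly positive with consistent triplicates. The 300-base assay should be negative, or many cycles later and erratic, reflecting rare longer survivors. Blanks and no-RT controls should stay negative.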